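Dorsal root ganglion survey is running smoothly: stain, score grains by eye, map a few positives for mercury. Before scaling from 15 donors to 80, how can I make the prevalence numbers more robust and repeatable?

The biggest gain will come from fixing your definition of a positive donor and mapping negatives as well as positives. Neither method can screen for the other. The stain detects tiny amounts, but only of reactive inorganic deposits, while LA-ICP-MS needs more metal but measures any form.

Use the existing 15 donors to write the scoring rule, then freeze it. A reasonable start is to call a neuron positive at ten or more cytoplasmic grains, and a donor positive at 1% of neurons. Count about 300 nucleated neurons across three well-spaced sections, choosing fields systematically, since searching more tissue finds more positives. Keep the raw counts so you can show how prevalence changes with the cutoff, and record satellite cells separately. Lipofuscin and melanin-like pigment can mislead in these ganglia, so keep an adjacent undeveloped section for comparison.

Standardise spinal level, section thickness and development time and temperature. Randomise donors across batches, each with sections from the same weak positive and negative blocks, and repeat any batch whose controls fail. The weak positive reveals drift long before a strong one does. Restain about 10% of donors on another day.

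Have two people score coded slides against a set of reference images, overlapping on at least a quarter of donors and all borderline cases. Aim for a kappa around 0.8 before starting. Automated counting in QuPath is worthwhile if agreement stays poor or you need a continuous measure, but scoring by eye is otherwise fine.

For LA-ICP-MS, map every donor if affordable. Otherwise randomly select about ten positives, including weak ones, and ten negatives. Use adjacent unstained sections and include silver and bismuth, which also stain. Negatives may well contain metal, though how often in ganglia is uncertain, so score maps blind and report all four combinations of results. Call your staining figure the prevalence of autometallography-positive donors, since the stain largely misses organic mercury and maps give only candidates for the grains. Where silver maps in a stained donor, pretreat an adjacent section with potassium cyanide, under your cyanide safety procedures, and restain. Loss of grains supports silver, while persistence points to mercury or bismuth.

Finally, use the donor as the statistical unit and give a Wilson interval, which with 80 donors will be up to about 11 percentage points either way. Record age, fixation time and postmortem interval, and restain the original 15 if the protocol changes.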